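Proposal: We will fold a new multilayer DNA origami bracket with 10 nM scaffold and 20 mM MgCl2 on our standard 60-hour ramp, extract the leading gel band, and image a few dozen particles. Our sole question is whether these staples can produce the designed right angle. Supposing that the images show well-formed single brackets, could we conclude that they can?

Review: I paused at the 60 hours, because a formation step prolonged past completion can consume its own product. Complex origami can finish within one to four hours, and further warmth appears mainly to add multimers, probably as finished objects associate. For that to mislead you, however, your claim would have to depend on how much monomer remains, or on how sticky the design seems.

It depends on neither. Aggregation may well cost you material, but it cannot turn a wrong design into a correct single bracket. The positive result would support your conclusion. Run the standard ramp, extract the band and measure the angles as proposed.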